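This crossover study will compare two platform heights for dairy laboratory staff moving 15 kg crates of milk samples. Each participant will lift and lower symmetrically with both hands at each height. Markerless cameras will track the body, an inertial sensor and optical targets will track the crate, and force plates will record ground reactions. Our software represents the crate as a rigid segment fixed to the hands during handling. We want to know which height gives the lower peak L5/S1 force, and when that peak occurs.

The primary comparison will use measured hand loads. Fixing a crate to the hands has the same weakness as giving each hand F = −(m/2)(a − g), where m is crate mass, a its acceleration and g the gravity vector. Both impose full weight while the platform still bears part of it. Peaks in the first and last quarters of handling consequently tend to be too high, by up to about 25%, and too near pickup or placement. The error can vary with height, so it may not cancel within participants.

1. We will equip both handles with six-axis load cells, sampled together with the force plates.
2. The crate's optical targets will be used to express handle forces, moments and application points in laboratory coordinates. These loads will act throughout the cycle, and the crate segment will be deleted.
3. Pickup and placement will be located from the crate's vertical trajectory, recognising that initial movement need not indicate full hand support.
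4. Each phase will be cut into quarters, with early and late peaks extracted separately. In trials lacking handle data, outer-quarter peaks will remain provisional, however smooth the curves.
5. We will examine the vertical pelvis residual, the fictitious force required to balance the model. Its peak must be below 5% of peak net external force, and its root-mean-square below 5% of that force's root-mean-square. The peak test takes priority because a whole-phase summary can mask a transfer error. Spinal loads coinciding with spikes will be flagged as unreliable.
6. Modelled mid-phase loads will be reported with greater confidence but will not replace the task maximum. Unverified transfer peaks will be described as uncertain in size and timing, probably high, and unsuitable for comparison with injury limits.

Evidence for this bias is limited and varies among laboratories. We will therefore apply no fixed correction, and will check it locally by processing instrumented trials both ways at each height.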